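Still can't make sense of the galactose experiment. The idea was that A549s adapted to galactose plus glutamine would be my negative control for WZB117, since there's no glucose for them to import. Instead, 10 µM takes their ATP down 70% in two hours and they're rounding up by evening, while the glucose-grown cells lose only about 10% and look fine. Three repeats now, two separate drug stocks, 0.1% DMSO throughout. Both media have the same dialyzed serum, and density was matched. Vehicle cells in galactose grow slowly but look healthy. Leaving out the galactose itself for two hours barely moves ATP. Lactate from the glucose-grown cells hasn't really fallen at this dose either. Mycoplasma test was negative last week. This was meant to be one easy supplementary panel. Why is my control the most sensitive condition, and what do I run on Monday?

My best bet is that WZB117 is impairing mitochondrial ATP production independently of glucose transport. In some cells it suppresses respiration at doses well below those that fully block glycolysis, though this may not hold in A549s, so check it directly. Cells in galactose plus glutamine depend almost entirely on oxidative phosphorylation, while glucose-grown cells can compensate through glycolysis, so you have effectively run the classic glucose/galactose test for mitochondrial toxicity. GLUT1 does carry galactose, but blocking its uptake can't explain an ATP crash that withdrawing it doesn't reproduce. The unchanged lactate also suggests that 10 µM is barely limiting glucose use.

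On Monday, measure oxygen consumption with a Seahorse or electrode. Use your galactose medium, where a drop can't reflect blocked glucose import. Add DMSO or WZB117 at 1, 3, 10 and 30 µM, follow for 30 minutes, then add oligomycin (1 µM), FCCP (titrated around 1 µM) and rotenone plus antimycin A (0.5 µM each).

- If respiration falls and FCCP can't restore it, suspect the respiratory chain or its substrate supply. This is the likeliest result. Rescue by succinate in permeabilized cells would point toward complex I.
- If respiration rises and resists oligomycin, the drug is uncoupling.
- If respiration falls but FCCP restores it, suspect ATP synthase or adenine nucleotide exchange.

Alongside that, or instead if you have no instrument, repeat the two-hour ATP assay with 1 µM oligomycin as a positive control and two extra conditions.

- Give galactose-adapted cells 10 mM glucose along with WZB117. Rescue would show that enough glucose still gets in to cover the deficit.
- Give glucose-grown cells WZB117 in sugar-free medium with glutamine. A crash relative to vehicle would show that the sensitivity doesn't require adaptation.

Keep serum constant, since protein binding can change the free drug concentration, and titrate lower if your respiration medium is serum-free.

For the supplementary panel, replace the galactose control with a short 2-deoxyglucose uptake assay, using GLUT1 knockdown or BAY-876 (start around 10 to 1,000 nM, and check its effect on respiration too) as the comparator. There may be no WZB117 dose that blocks uptake and spares respiration, so if any main figures attribute a WZB117 effect to GLUT1, confirm those with one of these too.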